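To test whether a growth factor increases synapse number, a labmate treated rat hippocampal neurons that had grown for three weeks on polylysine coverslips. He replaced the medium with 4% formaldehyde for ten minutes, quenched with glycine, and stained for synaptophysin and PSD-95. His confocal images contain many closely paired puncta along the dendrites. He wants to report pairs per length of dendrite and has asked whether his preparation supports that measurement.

Paired puncta arise when antibodies label a vesicle cluster and a postsynaptic scaffold lying so close together that their images touch. Usually these are two sides of a synapse, although some are neighbors by chance.

Fixation can create additional pairs when isolated synaptosomes are floating in a tube. There, particles collide, and formaldehyde can join unrelated ones. These neurons, however, were growing on glass when the fixative arrived. Their terminals and dendrites were already held in position, so formaldehyde is appropriate and he can analyze the images he has.

He should set thresholds using controls without primary antibody, choose one distance criterion for pairing, and apply both to all images while blind to treatment. For each neuron, he should divide the number of pairs by the dendritic length traced. Shifting one channel a little along the dendrite will estimate chance overlap. He can then average within each independent culture and compare treated cultures with their controls. The review recommends no change to his fixation.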